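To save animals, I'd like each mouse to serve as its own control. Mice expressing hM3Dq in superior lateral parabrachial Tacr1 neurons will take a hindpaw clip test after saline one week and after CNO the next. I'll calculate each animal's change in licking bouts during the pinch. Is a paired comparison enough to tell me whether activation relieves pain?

Pairing won't rescue that endpoint, because switching these cells on or off both lower it. Activated mice shake more and go on licking once freed. Whether that reflects extra pain or different defensive tactics is unresolved.

In each session, pinch for 60 seconds, never over 70, then film for a fixed stretch beyond control recovery, say five minutes. Score shaking time and licking blind in both periods. Give half the mice CNO first, as clip experience might matter. If shaking or later licking increases, reject the analgesia reading however far bouts fall.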